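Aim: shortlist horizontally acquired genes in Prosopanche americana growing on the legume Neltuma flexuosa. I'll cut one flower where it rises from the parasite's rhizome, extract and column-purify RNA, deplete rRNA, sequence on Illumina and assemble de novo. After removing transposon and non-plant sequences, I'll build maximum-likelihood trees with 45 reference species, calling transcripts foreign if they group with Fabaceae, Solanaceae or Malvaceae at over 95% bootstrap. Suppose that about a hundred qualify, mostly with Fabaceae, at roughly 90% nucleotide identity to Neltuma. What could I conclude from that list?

If your list proved wrong despite excellent bootstrap support, I would look first at the sampling, because host RNA would pass your filters and group convincingly with Fabaceae. However, Prosopanche flowers arise from the parasite's own rhizome, away from the haustorial junction, so your cut should include little or no host tissue. More decisively, carried-over tissue or imported host mRNA would be nearly identical to Neltuma. A 10% difference is far beyond ordinary allelic variation or Illumina error, and fits sequences that have diverged since transfer or came from another legume.

The remaining way to be fooled is an incomplete Neltuma reference, which could leave a host transcript matched to a paralogue at 90%. That might explain a few entries, but hardly most of a hundred with reasonable reference coverage. Inspect any near-identical matches separately, especially photosynthesis transcripts.

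You could reasonably conclude that you have a credible shortlist of expressed, horizontally acquired genes, mostly from legumes and consistent with transfer from past hosts. Prosopanche belongs to Piperales, so ordinary inheritance would not explain firm nesting within Fabaceae. The list would not establish Neltuma itself as the donor, a hundred separate transfers, or function. Collapse isoforms, then confirm priority candidates in parasite genomic DNA.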